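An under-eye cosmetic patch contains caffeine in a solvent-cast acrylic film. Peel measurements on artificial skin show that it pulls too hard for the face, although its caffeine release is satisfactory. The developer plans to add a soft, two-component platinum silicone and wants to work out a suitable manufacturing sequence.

A peel reading reflects whichever boundary gives way. A low force could thus mean gentle removal, or acrylic lifting off silicone that is still stuck to the skin. The internal bond must be the stronger one.

Precured gel offers no such assurance, since it probably releases from both neighbors similarly. Liquid silicone can wet the acrylic before setting, so cast it there.

The reaction must then succeed on the acrylic, which demands a uniform film with under 1% solvent and a generous coat. Spread degassed 1:1 mixture on the cooled film at 15–20 mg/cm², staying clear of the marginal 10 mg/cm². Heat for 20 minutes at 80 °C, then add the liner. Because the added mass is silicone, coat weight equals the difference between coated and bare discs divided by their area.

Finally, inspect the artificial skin after every peel. Deposits mean that drying, thickness or cure needs attention. Support for this approach comes from one adhesive pair with another drug, so verify setting, caffeine content and release on a small batch.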